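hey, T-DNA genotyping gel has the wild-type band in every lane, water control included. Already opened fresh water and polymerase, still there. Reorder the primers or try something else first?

Try one quick test first, though primers are cheap enough that I'd order them today if you're in a hurry. The likeliest cause is old wild-type PCR product or genomic DNA in a working primer dilution. Next come the buffer and dNTPs, if they weren't replaced with the polymerase, and then your pipettes, especially if they also load gels.

Check the band's size before you start. If it's a fuzzy band below about 100 bp, it's probably primer dimer, and less primer or a hot-start enzyme should help. If it matches the expected wild-type product, it's contamination.

Make fresh 10 µM dilutions from the primer stocks, using filter tips, new tubes and borrowed pipettes at a bench that never sees PCR products. With fresh buffer and dNTPs, set up water controls there using the old dilutions and the new ones. Then set up a third lot with the new dilutions at your own bench with your own pipettes. Run each in duplicate, plus a wild-type positive control that you add last.

If only the old dilutions give the band, bin them. If only your own setup does, clean the bench, racks and pipette exteriors with 10% bleach, rinse with water, and clean the barrels as the maker recommends, since ethanol won't destroy DNA. If all the waters are clean, it was probably the old buffer, dNTPs or plastics. If they all have the band, suspect the stocks and reorder. Should it survive even that, move one primer outside the old amplicon, so carried-over product can't amplify.

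Don't score the affected gels, because homozygous mutants would look like hets. Rerun those plants at about 30 cycles once the water is clean, and if every one still has a wild-type band, re-extract a few in case the DNA preps were contaminated too. Keeping one pipette just for gel loading and freezing primers in small aliquots usually stops this coming back.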